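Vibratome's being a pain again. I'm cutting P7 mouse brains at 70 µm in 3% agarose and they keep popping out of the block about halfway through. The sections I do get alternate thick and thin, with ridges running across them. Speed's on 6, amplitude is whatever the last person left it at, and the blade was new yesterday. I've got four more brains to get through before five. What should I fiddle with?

Re-embed first, since a brain wobbling loose would explain both the popping out and the uneven sections. Blot it thoroughly, swirl it in 4% low-melting agarose at about 40 °C so it's fully coated, and chill until firm. Trim to a short, broad block and glue it to a dry plate.

Then tighten the blade and specimen holders, drop the speed to 2 or 3 (aim for roughly 0.2 mm/s), and set the amplitude near 1 mm. Cut in ice-cold PBS.

Try one brain before embedding the rest. If it stays put but still ridges, swap the blade and check its angle against the manual. If it's squashing, go to 100 µm if your experiment allows. Fixed brains that still feel mushy will cut better after another night in PFA.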